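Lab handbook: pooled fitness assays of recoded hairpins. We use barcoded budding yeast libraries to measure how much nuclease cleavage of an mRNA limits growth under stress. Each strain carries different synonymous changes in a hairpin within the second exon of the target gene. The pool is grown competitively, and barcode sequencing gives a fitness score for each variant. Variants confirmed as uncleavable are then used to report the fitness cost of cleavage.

Synonymous edits can create splice acceptors that send RNA into spliceosome-mediated decay, so even uncleavable variants can understate the cost of cleavage.

1. Scan each variant for a new pyrimidine followed by adenine and guanine, downstream of a donor and branch point, because this can become an acceptor.
2. Include a small, functional in-frame hairpin deletion, because better rescue there exposes a shortfall.
3. Disable the donor alone and in lagging variants. Restored rescue, with little effect alone, implicates splicing.
4. Report variants without new RT-PCR junctions, since barcodes cannot reveal splicing.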